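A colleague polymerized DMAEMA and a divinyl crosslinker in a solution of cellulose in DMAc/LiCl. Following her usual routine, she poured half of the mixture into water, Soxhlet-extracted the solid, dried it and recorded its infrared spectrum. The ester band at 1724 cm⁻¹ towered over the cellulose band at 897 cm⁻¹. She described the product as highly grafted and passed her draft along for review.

Remove the crosslinked PDMAEMA microgel from the remaining half before adding water. Dilute fivefold with DMAc/LiCl, centrifuge at 1,450 × g for 10 minutes, and filter the supernatant through 10–16 µm sintered glass. The particles, around 30 µm wide, separate while cellulose stays dissolved. Once embedded by precipitation, they survive Soxhlet extraction and can inflate the ratio by an order of magnitude, so most of her apparent grafting may be microgel. Precipitate the filtrate, wash and dry the solid, and report its 1724/897 ratio as a relative index, listing microgel mass separately.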